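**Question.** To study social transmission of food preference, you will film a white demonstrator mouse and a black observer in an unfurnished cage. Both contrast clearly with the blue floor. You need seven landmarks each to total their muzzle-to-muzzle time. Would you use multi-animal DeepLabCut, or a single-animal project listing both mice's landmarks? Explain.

**Model answer.** Finding one background for two opposite coats is the obvious concern, but the blue floor suits both.

More important, the measurement depends on similar parts of different individuals meeting. Methods that detect parts before assigning owners tend to lose them at such moments, probably because either owner is plausible. Multi-animal mode would thus drop noses during muzzle contact and understate the observer's exposure, with little relief from additional labels.

I would choose the single-animal project, which can yield more correct contact keypoints when a fixed pair is visibly distinct. With `multianimal=False`, I would define 14 parts, including `white_nose` and `black_nose`, linked only within animals. I would label both mice, with many muzzle contacts, adding about 200 frames per round until held-out accuracy stops improving. Since this mode can misplace more points, I would validate it on unseen contacts, dividing correct points by all ground-truth points and counting misplacements separately.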